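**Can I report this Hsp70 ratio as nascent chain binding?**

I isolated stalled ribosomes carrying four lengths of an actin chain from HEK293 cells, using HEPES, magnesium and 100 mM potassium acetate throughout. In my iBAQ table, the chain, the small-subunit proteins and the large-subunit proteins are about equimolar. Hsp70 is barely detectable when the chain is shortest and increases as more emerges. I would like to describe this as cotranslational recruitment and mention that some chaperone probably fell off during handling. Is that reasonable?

Yes, report it as evidence of recruitment, with the usual caveat about losses. For each construct, divide the Hsp70 iBAQ value by the mean iBAQ of the large-subunit proteins, then plot those copies per ribosome against chain length, showing the spread between replicates.

That reading becomes unsafe after harsh washes, such as 500 mM KCl with arginine, which can pull the 40S away from the 60S. Hsp70 may then settle on newly bared ribosomal segments, giving a signal that is similar at every length and unrelated to the chain.

Your small and large subunits are equimolar, as expected in that mild buffer. You have intact 80S particles with the interface still covered, so this source of extra sites is absent. The rise from almost nothing in your shortest construct also fits ordinary binding to an emerging chain. You have no reason to delay the figure to investigate the subunit interface.

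You could write, "Hsp70 co-purified in a length-dependent manner, consistent with cotranslational recruitment. Occupancies may underestimate engagement in cells because complexes can dissociate during isolation."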